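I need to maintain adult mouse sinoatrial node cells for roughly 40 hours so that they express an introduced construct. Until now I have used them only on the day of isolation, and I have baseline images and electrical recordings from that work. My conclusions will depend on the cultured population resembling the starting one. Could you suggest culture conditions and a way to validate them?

Most people would first try 10 mM butanedione monoxime (BDM) to stop contraction, then record from the best cells. However, expect the population to become shorter and rounder by 40 hours, just as it does without an uncoupler. The handful that escape give persuasive pictures and traces, which cannot support a claim about the whole culture.

I would use 20 µM (S)-nitro-blebbistatin, since it preserves length and spindle fraction together. Standard blebbistatin at about 6.5 µM preserves length with a modest loss of spindles, and its autofluorescence hampers FRET. Support for this ranking is narrow and findings elsewhere are mixed, so the plan includes your own check.

1. Divide every isolation among those three supplements and an unsupplemented control.
2. Plate on laminin in medium with 10% serum and the assigned drug. After four hours at 37°C, move to serum-free medium containing the same drug and your vector.
3. Capture wide fields at random positions at 0 and 40 hours. This matters most for validation, because choosing fields by appearance hides the damage.
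4. Compute 100 × elongated cells / all cells, keeping rounded cells in the denominator. Log cells per field so that detachment shows up.
5. Measure each cell along its midline and declare whether rounded cells are included. Present length beside spindle percentage, as rare survivors can be of normal length.
6. Treat about three isolations as a pilot. Use the decline and its variability to choose a sample size that can detect a decrease in BDM. Begin both plot axes at zero.
7. Wash out the drug, then compare fresh and cultured cells for firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining. If you have a transgenic cAMP reporter, add isoproterenol dose responses.

Expect those functional measures to stay similar with (S)-nitro-blebbistatin, but avoid claiming strict equivalence or preservation past 40 hours.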